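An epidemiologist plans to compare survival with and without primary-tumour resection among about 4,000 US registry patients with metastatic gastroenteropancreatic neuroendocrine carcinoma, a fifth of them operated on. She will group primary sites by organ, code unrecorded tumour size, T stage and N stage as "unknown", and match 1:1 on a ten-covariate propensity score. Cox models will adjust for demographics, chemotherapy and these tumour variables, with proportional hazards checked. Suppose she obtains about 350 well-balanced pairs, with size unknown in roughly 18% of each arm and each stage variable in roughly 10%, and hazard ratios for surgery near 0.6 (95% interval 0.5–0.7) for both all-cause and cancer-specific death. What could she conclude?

The obvious reading is that resection is associated with a roughly 40% lower hazard of death among patients with similar recorded characteristics.

The "unknown" categories could weaken that reading, because matching on a missing value does not match the value behind it. An unoperated patient with unrecorded size might have a larger tumour than an operated counterpart. However, size is known for 82% of each arm and each stage variable for 90%, and the gaps probably overlap. Suppose a quarter of patients lack something, and hidden differences double the hazard for the unoperated among them. As a rough estimate, that would turn a true ratio of 1 into 0.85. Reaching 0.6 would take something like an eightfold difference within that subgroup, far more than primary size or local stage plausibly contributes once the cancer has metastasised. The coding could shift the estimate modestly, but is very unlikely to have created it.

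The association therefore holds. She can report that, among patients like those matched, resection was associated with longer overall and cancer-specific survival, with hazards about 30–50% lower. As with any registry comparison of patients selected for surgery, she should present this as an adjusted association, which does not establish how much of the advantage the operation itself caused.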